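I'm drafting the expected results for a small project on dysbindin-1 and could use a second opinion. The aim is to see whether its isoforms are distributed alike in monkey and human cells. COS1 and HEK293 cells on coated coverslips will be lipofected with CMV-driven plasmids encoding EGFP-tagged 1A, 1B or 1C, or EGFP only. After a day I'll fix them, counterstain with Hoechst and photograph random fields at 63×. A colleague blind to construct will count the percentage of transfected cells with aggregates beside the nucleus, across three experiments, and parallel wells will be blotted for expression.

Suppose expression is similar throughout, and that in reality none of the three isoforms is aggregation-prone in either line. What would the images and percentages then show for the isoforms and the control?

The prediction depends on whether a protein with no tendency to aggregate could still produce something scored as an aggregate beside the nucleus.

One route is overexpression. CMV drives strong expression, and COS1 cells contain SV40 large T antigen, which amplifies plasmids carrying an SV40 origin, as many EGFP vectors do. The brightest cells could overload their folding and disposal machinery and form an aggresome. To change the result, however, this would have to happen in a substantial share of transfected cells. After only a day, without proteasome inhibition and with proteins assumed to be well behaved, it should be occasional. Similar expression also gives no isoform a particular disadvantage.

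A second route is mistaking normal localisation for aggregation. Cytoplasm is thickest near the nucleus, and dysbindin can associate with endosomal membranes that gather there, so the fusions may show some perinuclear brightness or fine puncta that EGFP lacks. At 63×, this is generally distinguishable from a compact, intensely fluorescent inclusion. Defining an aggregate that way, and excluding dying cells with condensed Hoechst staining, should keep miscounts small.

The expected images therefore show mostly diffuse fluorescence for 1A, 1B and 1C in both COS1 and HEK293, largely cytoplasmic, with perhaps some fine puncta and differing amounts of nuclear signal. EGFP alone should fill both cytoplasm and nucleus. The percentage of transfected cells with juxtanuclear aggregates should be at or near zero for all four constructs, roughly a few percent at most, with no isoform consistently above the control and no meaningful difference between the lines.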